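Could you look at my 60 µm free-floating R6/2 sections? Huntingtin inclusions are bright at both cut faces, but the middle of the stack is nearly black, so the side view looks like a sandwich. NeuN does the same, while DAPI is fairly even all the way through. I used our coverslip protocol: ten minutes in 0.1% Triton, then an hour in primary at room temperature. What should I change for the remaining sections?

The antibodies almost certainly aren't reaching the middle. DAPI is small and gets through, and optical loss would dim the far face too. A coverslip protocol is too brief for 60 µm.

Permeabilize and block for two hours in 0.3 to 0.5% Triton with 5% normal serum. Give the primary 48 to 72 hours at 4°C, rocking, in 0.3% Triton with 0.02% azide. The secondary also needs time, so leave it overnight, with three 20 minute washes after each antibody.

Try two sections first and check the side view. If the middle remains dim, double the primary concentration, since abundant antigen can soak it up, and add 30 minutes in pH 6 citrate at 80°C before blocking. Avoid counting from the existing stacks, which will underestimate inclusions.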